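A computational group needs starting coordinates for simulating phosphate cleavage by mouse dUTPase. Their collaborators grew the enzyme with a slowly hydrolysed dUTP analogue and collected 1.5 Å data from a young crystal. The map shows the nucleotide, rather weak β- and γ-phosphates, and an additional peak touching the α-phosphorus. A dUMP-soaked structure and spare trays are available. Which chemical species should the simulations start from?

Most people would first fit substrate plus soaked dUMP. But diffraction averages over sites, so for substrate fraction q:

ρ(observed) = qρ(substrate) + (1 − q)ρ(product formed in place).

Subtracting that first model leaves:

Δρ = (1 − q)[ρ(product formed in place) − ρ(soaked product)].

Attack inverts phosphorus, and the new oxygen can stay on the axis, even without ordered metal or leaving group. Soaked product may relax, making Δρ mimic a fifth ligand. Therefore age identical co-crystals, without fresh analogue, until leaving-group density vanishes, and refit using their product. If the peak clears, simulate the two tetrahedral states. Only one enzyme supports this, so compare both references.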